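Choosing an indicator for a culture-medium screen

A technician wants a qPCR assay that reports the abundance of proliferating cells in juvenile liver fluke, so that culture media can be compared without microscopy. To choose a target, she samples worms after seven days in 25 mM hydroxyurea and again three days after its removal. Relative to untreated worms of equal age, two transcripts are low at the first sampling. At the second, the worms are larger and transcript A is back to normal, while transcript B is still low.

Such data can arise because body growth resumes after this treatment while dividing cells remain scarce. Transcript A looks responsive, but may simply report growth or relief from stress. A faithful neoblast indicator should stay low, as B does.

This expectation rests on limited cell-count evidence, so test it. At both samplings, measure nanos, argonaute and nuclei labelled by a final 24-hour EdU pulse, dividing each by its age-matched control. Prefer B if all remain depressed together. Insist on renewed expression only with a dose demonstrated to let EdU labelling return.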